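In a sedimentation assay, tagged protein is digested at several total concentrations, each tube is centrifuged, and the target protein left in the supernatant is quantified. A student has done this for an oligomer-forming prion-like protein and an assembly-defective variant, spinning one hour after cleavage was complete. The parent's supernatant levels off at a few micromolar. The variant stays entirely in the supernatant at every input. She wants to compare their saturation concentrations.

Let C be total concentration, C* the saturation concentration, and S the supernatant concentration. Below saturation, S = C. Above it, neglecting the small dense-phase volume,

S(t) = C − f(t) × (C − C*),

where f is the fraction of the excess that has condensed and can be pelleted by time t.

While f is zero, S = C whatever C* may be. Weakly interacting prion-like proteins can remain in that state for 10 to 12 hours after their tags are gone. Full recovery at one hour therefore places no limit on the variant's C*.

The measurement becomes informative as f approaches one. Accordingly, seal the tubes when protease goes in, keep them at a fixed temperature, and spin both proteins after an identical incubation of 12 hours or more. Include variant inputs up to at least 300 µM where feasible, and inspect unspun material for droplets, because aggregates also pellet.

Twelve hours is a starting estimate from limited evidence. The equation supplies the test: when f = 1, S is independent of both input and time. Spin duplicate tubes at 24 hours, wait longer if S has dropped, and label values apparent until that plateau holds.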